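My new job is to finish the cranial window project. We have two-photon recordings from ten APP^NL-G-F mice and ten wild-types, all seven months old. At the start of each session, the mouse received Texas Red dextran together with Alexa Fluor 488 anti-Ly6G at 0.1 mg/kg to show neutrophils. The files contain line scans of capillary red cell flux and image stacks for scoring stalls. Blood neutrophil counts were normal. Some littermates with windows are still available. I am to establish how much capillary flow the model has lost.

Ordinarily I would average by mouse, compare genotypes and trust a shared injection to cancel out. That fails if the injection acts mainly on one group. Even this small dose of anti-Ly6G can raise flow in amyloid mice, probably by reducing integrin-mediated neutrophil adhesion. Wild-types have roughly a tenth as many blocked capillaries, so they have little to gain. Our model mice may have been partly rescued before the first scan.

Normal neutrophil counts only exclude depletion. Nor would labelled cells stuck in capillaries reassure me, since others may already have left. Still, the low-dose evidence is limited and labs disagree, so I need to measure the effect in our spare littermates.

1. I will give dextran alone, record resting flux and count stalls as stationary shadows in the plasma. This matters most, because it gives the untreated deficit directly.
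2. I will then inject our usual antibody dose and follow the same regions for a normal session in both genotypes. The label will identify the cells, although stall counts and durations may now be too low.
3. I will give other mice of each genotype vehicle or isotype antibody to account for drift, then test the genotype-by-treatment interaction.
4. I will estimate the original cohort's untreated deficit as 1 − (1 − d)(1 + w)/(1 + a). Here d is its observed fractional deficit, while a and w are the antibody-evoked fractional rises in model and wild-type mice. If d were 0.12, a were 0.10 and w were zero, the answer would be 20%.
5. I will propagate all three uncertainties and compare the estimate with the baseline deficit from step 1.

If the calibration cannot be done, I will report a deficit after anti-Ly6G and call it a probable underestimate. I will not borrow another lab's correction factor.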